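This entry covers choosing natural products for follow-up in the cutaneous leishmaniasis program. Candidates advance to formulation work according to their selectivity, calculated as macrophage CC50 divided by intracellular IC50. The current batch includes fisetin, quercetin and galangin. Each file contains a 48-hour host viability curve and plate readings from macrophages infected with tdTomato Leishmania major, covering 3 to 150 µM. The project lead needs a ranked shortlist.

1. Hold the ranking of flavonol aglycones, including these three. At tens of micromolar they can add red background despite washing and blank subtraction. This inflates or erases the IC50 and distorts selectivity.
2. Obtain the denominator by microscopy, which is unaffected by that light. Treat infected chamber slides for 48 hours, fix, stain with Giemsa and count amastigotes in 200–500 macrophages per culture.
3. Multiply percent infected by mean amastigotes per infected cell to capture total burden. Fit the IC50 to 100 × (1 − treated burden/vehicle burden).
4. Read washed, uninfected macrophages at every dose, since the evidence is too thin for universal cutoffs. Reject fluorescence wherever background exceeds vehicle variation or infected-well signal increases with dose. Accept a plate IC50 only if the remaining doses bracket 50%.
5. Compare both readouts for miltefosine. Agreement verifies the reporter, although it cannot clear the candidates.
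6. Rank by CC50 divided by the counted IC50, using equal exposures. Hold back ratios around 1 or lower, because host damage could explain the parasite loss.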